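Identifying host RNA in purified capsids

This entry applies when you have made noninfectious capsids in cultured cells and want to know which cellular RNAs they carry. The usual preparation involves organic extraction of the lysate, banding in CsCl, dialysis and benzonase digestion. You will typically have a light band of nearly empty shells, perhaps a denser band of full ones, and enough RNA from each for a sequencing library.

Purify capsid-free cells alongside your producers, and accept as candidates only RNAs enriched over that mock. Cellular RNA can survive the whole procedure without any shell and dominate a light band.

1. Start with equal cell numbers, ideally in three independent preparations, so that variation can be estimated.
2. Collect the mock at every band's position, even where it looks clear. Background changes with density, and neither buffer nor total RNA reproduces it.
3. Treat all fractions identically and record yields, because autoscaling exaggerates traces.
4. Compare libraries in edgeR, since abundance alone proves little. Start by requiring eightfold higher counts per million (CPM) than mock, adjusted p below 0.01, CPM above 1 in at least two samples, and mean particle log2 CPM above 0.5.
5. Check candidates and rRNA by RT-qPCR on equal volumes, because sequencing gives only proportions.
6. Sequence total RNA and inspect fractions by electron microscopy, since expression or stray full particles could explain hits.
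7. Disrupt and redigest both fractions, because enrichment does not prove enclosure.

Report unenriched RNA as indistinguishable from background, although nonselective capture remains possible.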